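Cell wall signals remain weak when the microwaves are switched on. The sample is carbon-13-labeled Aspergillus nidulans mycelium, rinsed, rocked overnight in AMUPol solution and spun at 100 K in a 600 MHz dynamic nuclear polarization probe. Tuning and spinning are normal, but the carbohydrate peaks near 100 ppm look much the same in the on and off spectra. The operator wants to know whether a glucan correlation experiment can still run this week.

Look at the glycerol peaks first. If they are also unenhanced, verify the radical and microwave delivery. If they are enhanced, the likely fault is that the radical has not penetrated the wall. Intact mycelium can stay unenhanced after any amount of mixing, so another night on the rocker is unlikely to help.

1. Put about 5 mg of moist mycelium in a small mortar with 50 µL of newly prepared 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume).
2. Grind thoroughly for 10–15 minutes. This is the essential repair, so use a timer.
3. Refill the 3.2 mm sapphire rotor with about 3 mg of hydrated material and return it to 100 K.
4. Repeat the paired cross-polarization spectra, and measure the on/off ratio and buildup time at 99–105 ppm.

A ratio approaching 30 with a 3–5 second buildup indicates good distribution, although these guide values are not confirmed for most fungi. Regrind if the ratio stays low. Do not compensate with extra scans, because an unenhanced sample could need roughly 900 times as many.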